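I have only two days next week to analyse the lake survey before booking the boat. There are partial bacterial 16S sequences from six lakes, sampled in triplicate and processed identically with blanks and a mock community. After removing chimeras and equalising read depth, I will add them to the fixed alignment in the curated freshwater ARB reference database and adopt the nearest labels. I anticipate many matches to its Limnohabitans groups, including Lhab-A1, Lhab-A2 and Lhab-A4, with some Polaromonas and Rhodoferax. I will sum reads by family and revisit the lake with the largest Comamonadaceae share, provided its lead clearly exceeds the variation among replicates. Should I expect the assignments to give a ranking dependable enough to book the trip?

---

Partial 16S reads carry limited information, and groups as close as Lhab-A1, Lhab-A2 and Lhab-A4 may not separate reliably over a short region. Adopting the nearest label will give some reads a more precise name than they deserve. The reference labels may themselves be imperfect among such close relatives, so I would not take a match as proof of genus. Does any of that reach the number you will use? You are summing by family, and those Lhab groups, Polaromonas and Rhodoferax all count as Comamonadaceae. A read could receive the wrong group, or even the wrong genus, and still enter the correct total.

To change the winner, errors would have to cross the family boundary in large numbers and unevenly among lakes. That seems unlikely with lake bacteria and a freshwater reference that covers the family well. Your mock community should expose gross misassignment, and your blanks should reveal contamination. Identical processing keeps technical biases broadly comparable, while sampling noise already appears in the replicate spread that the leader must exceed.

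Yes, you can expect a dependable ranking, and I am quite confident because the likeliest mistakes fall below the family level. Analyse the survey as planned and book the boat if one lake clearly leads.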